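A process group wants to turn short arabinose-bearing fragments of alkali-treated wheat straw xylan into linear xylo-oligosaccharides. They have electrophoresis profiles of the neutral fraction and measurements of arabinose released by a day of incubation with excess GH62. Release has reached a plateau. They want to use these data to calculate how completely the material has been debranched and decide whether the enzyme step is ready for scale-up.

Start with where the free sugar comes from. For singly substituted xyloses, divide the bound arabinose into three pools. Let I be uncapped arabinose with bare neighbouring xyloses, N be uncapped arabinose with a substituted neighbour, and C be arabinose capped by another sugar. The total is T = I + N + C.

If linkage alone governed cleavage, GH62 would release I + N. However, arabinose or glucuronic acid on the adjacent xylose can block it even at high doses and long times. Its release is then R62 ≈ I, and the plateau shows only that the accessible pool is exhausted.

GH51 can also remove the crowded residues, giving R51 ≈ I + N. Subtraction gives the quantity that matters for this decision:

N ≈ R51 − R62.

To apply this, proceed as follows.

1. Test both enzymes on known isolated and adjacent substitutions. The assumptions rest on limited, qualitative evidence, and findings elsewhere are mixed.
2. Digest equal, separate aliquots with GH62 and GH51 until release levels off. Include an untreated blank and an isolated-arabinose activity control.
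3. Measure free arabinose, subtract the blank and calculate N.
4. Obtain T by acid hydrolysis, subtracting the same blank. The fractions removed are R62/T and R51/T.
5. Compare profiles with the untreated sample, and check products against linear standards. Peaks moved only by GH51 are candidates for crowded structures, which tandem mass spectrometry or NMR can confirm.
6. If T exceeds R51, probe for xylose caps with a suitable GH3, remembering that crowding might block it too. Doubly substituted xyloses fall outside this model and may also contribute.

If N clearly exceeds assay error, GH62 is leaving removable branches behind, and the group should evaluate GH51 in the process before scaling up.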